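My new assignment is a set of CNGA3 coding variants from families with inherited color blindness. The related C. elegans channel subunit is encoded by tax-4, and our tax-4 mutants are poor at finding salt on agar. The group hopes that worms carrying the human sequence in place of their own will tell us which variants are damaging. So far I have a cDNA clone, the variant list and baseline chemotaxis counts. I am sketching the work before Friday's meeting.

The decision that deserves most of my time is what surrounds the cDNA. Keeping the worm's promoter and 3′ UTR sounds faithful, yet such an allele can make full-length message and still act as a null when the protein itself is capable. PTEN at daf-18 has this problem, and a different single-copy layout restores function there. Low protein output is only a suspected cause. That is also just one gene, so I must test the idea at tax-4.

First, I borrow that layout whole, because its features have not been separated. After the tax-4 promoter come GFP::T2A, CNGA3 in frame with a stop codon, and the unc-54 3′ UTR. Downstream sits a loxP-flanked cassette with neomycin resistance and pharyngeal GFP, which stays in and helps with crosses. This assumes that tax-4 does not depend on regulation through its own UTR.

Second, I cut just past the start codon and repair with arms of about 500 bp from either side of the reading frame. A parallel edit omitting CNGA3 provides my null.

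Third, I establish reference rescue beside same-day null and wild-type controls. A 50 mM NaCl plug forms the gradient overnight, and 100–200 adults roam each plate for 40 minutes. My index is the salt-zone count minus the control-zone count, divided by their sum. Plates are the replicates, and I need separation from the null well beyond their variation, even if rescue is incomplete.

Fourth, if nothing improves, clean sequencing and RT-PCR will not settle whether expression is adequate. I try an overexpression array in the tax-4 sensory neurons, where rescue would argue for redesigning the knock-in. Should CNGA3 prove unable to work with worm partners, I switch to editing conserved tax-4 residues.

Last, I put the family variants into the unchanged working layout and compare them with the reference, adding a known inactive variant that ought to score like the null.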